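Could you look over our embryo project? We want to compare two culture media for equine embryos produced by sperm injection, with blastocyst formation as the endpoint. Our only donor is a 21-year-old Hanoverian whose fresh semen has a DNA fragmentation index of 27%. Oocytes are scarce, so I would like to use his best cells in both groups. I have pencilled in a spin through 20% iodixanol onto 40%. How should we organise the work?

Change the sperm preparation first. Dead and fragmented cells also float on 40%, so your band would carry DNA damage into both groups. Intact sperm separate from them near 30% (1.163 g/ml).

Mix extended semen equally with 60% iodixanol, and sandwich this 30% suspension between 40% below and 20% above. Spin at 1,000 × g for 20 minutes, discard the surface band, and harvest the 20%/30% interface. Expect roughly a fifth back. Evidence is limited and embryo benefits are unproven, so confirm that fragmentation falls before randomising oocytes between media.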